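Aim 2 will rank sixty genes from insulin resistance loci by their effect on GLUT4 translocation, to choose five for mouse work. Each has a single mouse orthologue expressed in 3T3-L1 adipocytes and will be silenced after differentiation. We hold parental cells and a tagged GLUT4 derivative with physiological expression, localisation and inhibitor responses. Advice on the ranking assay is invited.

Review: Readers may doubt that human candidates can be tested in mouse cells, but each has an expressed orthologue to target.

My concern is that the convenient assay would rank by proxy, on the strength of unrelated checks. A proxy that follows one intervention faithfully may follow another weakly and unevenly, which scrambles the order. If the tagged derivative does this with silencing, your best gene may never reach a mouse.

A GLUT4 reporter with these credentials can largely miss knockdown effects on the native transporter. The evidence is limited to one construct, the cause is unresolved, and rescaling won't restore the ranking.

Please rank on endogenous surface GLUT4 in parental cells, after 20 minutes with 0, 1 and 100 nM insulin. If throughput demands the derivative, first compare about ten regulator knockdowns in both lines, with surface transferrin receptor to reveal general transfection problems or noise. Require a between-line GLUT4 slope near one and scatter consistent with replicates, and retest strong genetic candidates in parental cells before dropping them.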